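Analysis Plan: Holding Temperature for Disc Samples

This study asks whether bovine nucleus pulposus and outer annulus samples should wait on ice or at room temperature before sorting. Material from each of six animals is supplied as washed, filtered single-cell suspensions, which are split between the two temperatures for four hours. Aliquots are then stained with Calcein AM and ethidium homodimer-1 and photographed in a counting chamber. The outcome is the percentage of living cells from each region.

Viability will be calculated from the directly stained aliquots as 100 × green/(green + red), pooling at least three fields per aliquot.

Falsely low readings are a concern when outer annulus cells remain embedded in tissue, where Calcein AM can fail to label living cells although ethidium labels dead ones. Such pieces call for collagenase before staining. These samples are single-cell suspensions, so both dyes have free access and no pretreatment will be added. A low outer annulus value will be accepted as low viability in that suspension.

An aliquot taken before the holding period and a heat-killed aliquot from each region will be used to set exposure and counting thresholds. These settings will apply to all images, which will be scored without knowledge of temperature. Total cell concentration will also be recorded to detect cells lost through lysis.

For each region, the room-temperature value will be subtracted from the ice value within each animal. The mean paired difference will be reported with its 95% confidence interval, with the animal as the unit of replication.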